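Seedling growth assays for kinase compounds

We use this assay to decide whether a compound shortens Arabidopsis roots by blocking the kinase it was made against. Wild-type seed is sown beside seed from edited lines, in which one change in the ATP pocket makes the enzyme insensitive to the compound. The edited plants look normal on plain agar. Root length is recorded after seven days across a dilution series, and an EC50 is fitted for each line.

Normal roots can come from a half-active kinase whose work another kinase shares. If the compound blocks both, resistance can disappear or reverse.

1. Measure drug-free phosphorylation of a separate substrate by equal amounts of each enzyme, because growth hides weakness.
2. Plate a selective inhibitor of the likely backup, because mutant hypersensitivity suggests reliance on it.
3. Plate a second target inhibitor that the mutant enzyme resists and that spares the backup, because this should remove the hypersensitivity.
4. Include an unrelated drug to exclude general frailty.

Evidence for such compensation is thin, so check whether restoring kinase activity removes the hypersensitivity.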